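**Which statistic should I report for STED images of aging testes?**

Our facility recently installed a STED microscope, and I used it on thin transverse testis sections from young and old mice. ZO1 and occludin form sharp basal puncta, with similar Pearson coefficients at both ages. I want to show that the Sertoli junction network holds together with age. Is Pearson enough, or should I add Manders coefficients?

Either coefficient could lead you to call a shattered network intact. Both proteins can stay together in basal fragments, and higher resolution cannot recover connections lying outside your slice.

Change the viewing direction. Isolate seminiferous tubules, stain them whole for ZO1 and collect ordinary confocal stacks from the surface through the junctions. Make maximum projections without the opposite wall, which could conceal breaks. Then see whether lines enclose each Sertoli cell, checking several stretches per mouse. Young controls prepared simultaneously must show joined outlines before you attribute any gaps to age.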